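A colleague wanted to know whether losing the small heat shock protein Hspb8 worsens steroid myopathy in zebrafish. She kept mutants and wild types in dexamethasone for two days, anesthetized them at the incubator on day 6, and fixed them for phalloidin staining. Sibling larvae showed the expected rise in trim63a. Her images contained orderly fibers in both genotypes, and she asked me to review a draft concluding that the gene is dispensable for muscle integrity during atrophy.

Most people would first raise the dexamethasone dose. However, the trim63a response indicates that the drug is already acting. What is probably missing is strain, since larvae at this age swim little and fragile fibers can stay anchored. Her images cannot yet support the conclusion.

I recommend repeating the treatment and ending it with 1 hour at 39 °C, which stimulates swimming. The larvae must be awake throughout. Afterward she should note deaths, add tricaine, fix promptly, and count recoiled fibers on coded slides. For each genotype, she needs drug and vehicle groups at both 39 °C and 28.5 °C.

The evidence for these exact settings is slim, so a pilot should confirm that treated wild types tear slightly while vehicle controls stay nearly whole. Deaths or heavy damage everywhere call for a shorter exposure. She should also watch activity, because a sluggish mutant could seem protected.

Heated, vehicle-treated mutants matter especially here, since heat stresses proteins and damage in that group would show fragility independent of the steroid. She should report any difference as susceptibility to detachment under heat challenge.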